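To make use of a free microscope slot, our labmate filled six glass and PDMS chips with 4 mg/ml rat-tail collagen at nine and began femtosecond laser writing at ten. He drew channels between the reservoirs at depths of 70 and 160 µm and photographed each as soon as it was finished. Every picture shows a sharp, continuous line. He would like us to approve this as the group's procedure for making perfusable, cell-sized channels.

The procedure needs a day between casting and writing. Each channel is opened by a cavitation bubble, and collagen that set within the hour closes again when the bubble collapses. Since gas can linger for anything from tens of seconds to two hours, his photographs cannot show that a lumen survived. He should repeat the work as follows.

1. Coat the glass and PDMS with aminosilane and then glutaraldehyde so that the gel stays attached.

2. Cast the collagen, let it set thermally, and store it hydrated for about 24 hours. This is the essential change, so book the laser for the following day.

3. Find the cavitation threshold in a spare gel of the same age. Begin with 800 nm light at 1.2–1.4 W through a 40×, 0.8 NA water objective. With the optics unchanged, dose is proportional to power divided by scan speed. Use 2 × 10⁵ J/cm² only as a rough guide, expecting tracks of a micrometre or less below threshold and lumens of about 8–10 µm above it. Calibrate both depths, because deeper channels come out narrower.

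4. Write the pattern and let all the gas clear. Measure cross-sections by confocal reflectance, then perfuse fluorescent beads of about 0.5 µm before any cells are present to obstruct them. If a channel has shut, look at the casting time before increasing the pressure.

5. For cells in single file, begin near 8 µm and adjust for the cell type. Smaller openings impede entry, while 12 µm channels connect more reliably but let several cells in together.

The case for ageing is qualitative. Incomplete crosslinking is only the likely explanation, and the shortest adequate wait is unknown. If he wants a faster schedule, he should write the same pattern in gels of several ages and adopt the youngest that consistently stays open and carries beads once free of gas.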